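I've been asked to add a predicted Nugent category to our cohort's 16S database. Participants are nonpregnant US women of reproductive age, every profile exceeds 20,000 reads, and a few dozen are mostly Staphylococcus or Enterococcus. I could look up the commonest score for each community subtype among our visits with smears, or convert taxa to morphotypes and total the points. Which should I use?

Shallow sequencing is no concern at that depth. What gives me pause is that the calculation would extend a scoring rule to organisms its designers weren't considering. A rule always returns a number, even where nobody has shown that the number matches reality.

For my coccus-dominated profiles it would return 4–6, largely for missing lactobacilli. I'd be entering scores that tend to run one category high, and colleagues would take them for intermediate smears.

Real slides from Enterococcus- and Staphylococcus-dominated communities most often get 0–3. I couldn't have deduced that, and the reason remains open. Losing Lactobacillus reads simply doesn't guarantee gaining points.

So I'll use the lookup. I'll assign subtypes against fixed centroids, give IV-C2 and IV-C4 their own rows, and fill each row from blinded smear scores. Beside each prediction I'll show the spread of categories and how many women contributed, since repeat visits could make thin evidence look solid.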